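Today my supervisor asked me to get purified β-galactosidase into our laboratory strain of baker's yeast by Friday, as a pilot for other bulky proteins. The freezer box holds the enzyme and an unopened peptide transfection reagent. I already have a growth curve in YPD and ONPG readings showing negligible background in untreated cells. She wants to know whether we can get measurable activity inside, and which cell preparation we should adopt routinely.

The obvious plan is to spheroplast, since 465 kDa sounds too big for a yeast wall, but size is a poor guide here. Xfect delivery gives similar activity with or without the wall. I'd lose a morning making cells that burst easily.

I'll keep them whole and spend my tubes on buffer, the likeliest source of improvement, and growth stage. My leading candidate is early-log cells, under OD600 1, in 10 mM MES at pH 6.0 without salt. Its advantage over the routine PBS method is somewhat more than twofold in *Candida utilis*, but I can't assume that for *Saccharomyces*. So I'll cross MES and PBS with early and mid-log harvests, and measure free enzyme in both buffers.

Each suspension, at 4 × 10⁷ cells/mL, gets 60 minutes with 5 µg of enzyme that has sat with Xfect for 30 minutes on the bench. Matching tubes get no peptide. Because washing leaves surface enzyme behind, I'll use 1% trypsin in PBS for five minutes at 37°C before the final wash, lysis, and ONPG assay.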